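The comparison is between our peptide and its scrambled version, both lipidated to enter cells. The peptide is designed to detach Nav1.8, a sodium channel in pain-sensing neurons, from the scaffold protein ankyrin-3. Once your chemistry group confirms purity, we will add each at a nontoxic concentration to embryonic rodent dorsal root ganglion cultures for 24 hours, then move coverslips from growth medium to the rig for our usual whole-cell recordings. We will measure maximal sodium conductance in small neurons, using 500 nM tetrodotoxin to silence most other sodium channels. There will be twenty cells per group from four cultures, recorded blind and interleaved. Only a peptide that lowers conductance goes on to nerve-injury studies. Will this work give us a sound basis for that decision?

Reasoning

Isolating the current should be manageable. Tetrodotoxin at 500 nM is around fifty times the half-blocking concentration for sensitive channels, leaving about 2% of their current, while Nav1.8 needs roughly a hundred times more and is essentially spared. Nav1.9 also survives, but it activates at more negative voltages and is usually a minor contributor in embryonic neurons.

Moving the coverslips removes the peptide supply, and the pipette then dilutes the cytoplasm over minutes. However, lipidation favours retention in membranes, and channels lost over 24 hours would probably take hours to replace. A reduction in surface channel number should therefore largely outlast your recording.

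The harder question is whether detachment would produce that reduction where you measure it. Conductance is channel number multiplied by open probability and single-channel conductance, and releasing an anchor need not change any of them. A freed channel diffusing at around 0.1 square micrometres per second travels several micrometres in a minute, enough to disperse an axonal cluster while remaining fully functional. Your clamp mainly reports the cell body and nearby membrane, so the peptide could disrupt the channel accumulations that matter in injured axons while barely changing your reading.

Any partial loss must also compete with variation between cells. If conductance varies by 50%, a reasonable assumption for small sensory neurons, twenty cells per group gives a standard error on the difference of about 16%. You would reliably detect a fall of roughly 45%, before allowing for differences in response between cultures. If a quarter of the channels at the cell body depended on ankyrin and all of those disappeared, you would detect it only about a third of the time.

What sets that ankyrin-dependent share? Your intended use is nerve injury, which changes channel trafficking, but your cultures receive no sensitizing stimulus. The share could be quite different at rest, and then extra cells would achieve little.

Nothing in the design reveals which way this goes. Experimental evidence on this interaction suggests that an active peptide usually looks inert in resting neurons, yet cuts conductance at the cell body by roughly 40% after cAMP stimulation. Ankyrin may protect newly delivered channels from removal, although that mechanism is unproven and the supporting data are sparse.

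So I am fairly confident that the present plan risks rejecting a useful peptide. Keep the pretreatment, then apply 250 µM 8-Br-cAMP for 30 minutes at 37°C just before each recording, and compare the two peptides in that state. First pilot scramble-treated cells with and without stimulation, to verify that conductance rises. Use their variability to set your sample size, since twenty per group may be marginal.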